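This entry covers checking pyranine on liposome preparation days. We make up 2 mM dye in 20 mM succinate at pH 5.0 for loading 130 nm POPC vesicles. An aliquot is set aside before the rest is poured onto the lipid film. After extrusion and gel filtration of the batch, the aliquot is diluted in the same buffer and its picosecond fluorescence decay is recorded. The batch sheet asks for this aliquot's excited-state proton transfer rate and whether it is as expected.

Judge this sample against the bulk-water rate of about 9 ns⁻¹. A rate roughly half as large is expected for dye trapped in filtered POPC vesicles, probably owing to membrane contact. This aliquot never met lipid, so the standard procedure applies.

1. Excite near 400 nm and collect at 440–470 nm, because this follows the protonated dye as it loses its proton.
2. Record the instrument response, since it can appreciably broaden a decay lasting only about 110 ps.
3. Fit the earliest part of the trace with that response included, starting at 9 ns⁻¹. Leave the rate adjustable so that the check can reveal a fault.
4. Keep the long tail out of this estimate, because it reflects proton recombination. To inspect it, first multiply by exp(t/5.5 ns) to correct for the excited-state lifetime.
5. Enter a result near 9 ns⁻¹ as a pass, since that is normal for dissolved pyranine. If it is much lower, check the sample label, buffer and instrument timing, because encapsulation cannot slow a lipid-free solution.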